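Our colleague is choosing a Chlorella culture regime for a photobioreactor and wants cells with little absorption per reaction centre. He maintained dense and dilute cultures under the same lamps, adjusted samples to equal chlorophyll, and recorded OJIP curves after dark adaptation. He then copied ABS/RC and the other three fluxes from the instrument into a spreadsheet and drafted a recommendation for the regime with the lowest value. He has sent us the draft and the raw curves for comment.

Picking the lowest exported ABS/RC could select the cells with the best-connected photosystems, even if they absorb more per centre. Dense cultures shade themselves, and growth light can change how much excitation passes between photosystem II units. Sharing slows the initial fluorescence rise, which the standard calculation misreads as smaller fluxes. Matching chlorophyll in the cuvette does not remove this bias.

He should return to each curve and read fluorescence at 50, 100 and 300 µs, at 2 ms (FJ), and at the maximum (Fm), then calculate:

VJ = (FJ − F50)/(Fm − F50)

W = (F100 − F50)/(FJ − F50)

WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)

C = (WE − W)/[VJ × W × (1 − WE)]

After examining any negative or extreme C values, he should multiply each curve's F50-based fluxes by its own 1 + C and test the regimes with and without correction. If the winner changes, the draft must say that the choice depends on the connectivity model. The limited support for this correction comes from leaves, so he should check his choice against chlorophyll per cell and CO₂ uptake per absorbed photon.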